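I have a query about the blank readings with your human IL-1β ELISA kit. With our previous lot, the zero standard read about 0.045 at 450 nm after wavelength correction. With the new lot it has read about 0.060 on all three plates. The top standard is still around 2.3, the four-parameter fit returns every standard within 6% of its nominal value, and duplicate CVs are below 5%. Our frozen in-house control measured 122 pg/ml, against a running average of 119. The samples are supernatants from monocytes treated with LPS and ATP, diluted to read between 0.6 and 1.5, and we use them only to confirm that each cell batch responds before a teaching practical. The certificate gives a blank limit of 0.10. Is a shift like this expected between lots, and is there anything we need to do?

Yes, a shift of this size is normal between lots, and you can carry on using the kit as you are. A blank of 0.060 is comfortably below the certificate limit of 0.10. Small differences in plate coating, conjugate or substrate commonly move the background a little, and seeing the same value on all three plates fits a lot difference.

Your other results show that the assay is performing well. The top standard is unchanged, standard recovery and duplicate precision are good, and your frozen control is within about 3% of its running average. That control is the most useful evidence, because it shows that both lots give essentially the same concentration for the same material.

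The extra 0.015 is also very small beside sample readings of 0.6 to 1.5. Background shared by standards and samples is accounted for by the curve on each plate, so it will not affect your decision about whether a cell batch responds. There is no need to repeat any plates or change your washing or incubation steps.

Just note the lot number and its typical blank in your records, so that whoever prepares the next practical knows what to expect, and keep including your frozen control. We would only need to look into it if the blank exceeded 0.10 or the control moved outside your usual acceptance range.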